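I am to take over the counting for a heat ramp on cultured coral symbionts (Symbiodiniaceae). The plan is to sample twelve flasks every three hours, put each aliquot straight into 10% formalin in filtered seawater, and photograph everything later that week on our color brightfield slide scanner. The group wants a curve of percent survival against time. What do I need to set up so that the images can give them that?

Outlines alone would give me totals, so I need a viability stain. Formalin seems to rule that out, but trypan blue still works on these symbionts afterward: those fixed alive remain golden-brown, and those already dead go blue. I'll give each aliquot five minutes in 0.16% dye, staggering slides so that none waits in the scanner. Healthy and heat-killed cells, fixed and stored identically, will set my color classes. Growth claims would need unfixed culture. For this curve, I'll plot brown/(brown + blue) as the estimated share alive at each sampling time.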